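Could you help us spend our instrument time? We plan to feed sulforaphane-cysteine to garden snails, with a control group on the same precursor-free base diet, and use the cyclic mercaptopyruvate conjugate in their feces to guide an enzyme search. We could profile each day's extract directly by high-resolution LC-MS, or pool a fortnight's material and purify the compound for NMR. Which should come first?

Most people would worry that the compound comes from the food itself, but your control group covers that.

I'm more interested in how much handling precedes the first measurement. Reactive molecules carry on reacting while you tidy them up, so a purer sample can be a less faithful one. DNA workers see this when they cool a reaction to digest leftover primers: the polymerase, still active, turns those primers into dimers during the cleanup itself.

Your corresponding step is purification. In beetle feces, a 4-amino analogue turns spontaneously into your compound during solid-phase extraction and preparative HPLC. I can't say that snails make it, but if they do, purification would deplete it and inflate the product. You would see that cysteine's nitrogen was gone and pursue aminotransferases, although the snail might have excreted that nitrogen still attached.

So profile fresh extracts first, because the isolated conjugate can't establish transamination. In negative mode, look for m/z 295.025 eluting ahead of 296.009. Then feed conjugate made from [¹³C₃,¹⁵N]cysteine. Both should move to nominal 299, so keep them chromatographically separate. If the earlier one carries ¹⁵N, start with enzymes such as L-amino acid oxidases. If it is missing even from fresh samples and short tissue incubations, and turnover requires a keto acid, go after aminotransferases.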